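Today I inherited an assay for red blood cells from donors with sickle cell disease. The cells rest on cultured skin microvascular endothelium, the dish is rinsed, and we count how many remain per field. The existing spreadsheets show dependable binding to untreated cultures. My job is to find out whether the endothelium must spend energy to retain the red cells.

Most people would start by fixing the endothelium and calling it inert. I doubt that would be neutral. With filarial larvae, aldehyde treatment can boost sticking tenfold or more, although metabolic inhibition alone changes little. That pattern is inconsistent between labs and may not extend to red cells, so I will check it by keeping fixed dishes as their own surface experiment.

For the energy question, I will use unfixed cultures given sodium azide for two hours at 37°C and rinsed five times with warm PBS. I want the lowest dose that inactivates them without loss of coverage. Everything depends on confirming both conditions after rinsing and when the assay ends, because cells can recover or keep going on glycolysis. I will also inspect the red cells for damage.

Untreated cultures and coated blanks will run alongside, with donor and serum matched. I will average ln(azide count/live count) across independent experiments and back-transform its 90% t interval. Only an interval within my predefined margin will justify calling ongoing metabolism unnecessary. Reduced binding on intact layers would suggest that it matters.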